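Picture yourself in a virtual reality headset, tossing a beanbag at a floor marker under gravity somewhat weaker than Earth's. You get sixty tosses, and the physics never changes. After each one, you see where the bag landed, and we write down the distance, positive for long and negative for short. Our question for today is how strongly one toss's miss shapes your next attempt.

Your first misses mostly reflect learning the new gravity. Being large and one-sided, they would dominate a sixty-toss fit and depress the correction rate.

So we work backward. Take your final ten errors and find their robust mean, using bisquare weights, with its 95% confidence interval. Add the preceding toss, recompute, and continue to the beginning. The stretch with the tightest interval is your steady state, provided it looks level around zero. Only there do we robustly regress next error minus current error on current error, with an intercept. Minus that slope is our index.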